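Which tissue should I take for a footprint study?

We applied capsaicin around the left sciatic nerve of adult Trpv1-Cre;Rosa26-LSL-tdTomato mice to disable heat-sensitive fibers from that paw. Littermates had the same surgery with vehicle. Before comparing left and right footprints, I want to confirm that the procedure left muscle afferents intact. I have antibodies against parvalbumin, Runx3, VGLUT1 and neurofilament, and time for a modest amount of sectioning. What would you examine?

Most people would count proprioceptors in the lumbar ganglia feeding the nerve and inspect spindles in a calf muscle, and that is the right choice here.

The driver's name might give a reader pause. When Trpv1-Cre controls cell killing, its embryonic activity puts certain back muscle proprioceptors at risk, and leg tissue cannot reveal their loss. One then has to examine thoracic ganglia, back muscles and inputs to the median motor column. In your animals, Cre only turns on a fluorescent protein. The lesion comes from treating an adult sciatic nerve, which carries no afferents from the back muscles.

Take L3-L5 ganglia from both sides and count cells positive for parvalbumin and Runx3. Use VGLUT1 and neurofilament to count innervated spindles in each soleus, since surgery can injure axons without killing their cell bodies. Compare the treated side with the opposite side and with vehicle animals. An occasional red proprioceptor reflects its lineage and does not imply capsaicin sensitivity now. If the counts match, go on to the footprints.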